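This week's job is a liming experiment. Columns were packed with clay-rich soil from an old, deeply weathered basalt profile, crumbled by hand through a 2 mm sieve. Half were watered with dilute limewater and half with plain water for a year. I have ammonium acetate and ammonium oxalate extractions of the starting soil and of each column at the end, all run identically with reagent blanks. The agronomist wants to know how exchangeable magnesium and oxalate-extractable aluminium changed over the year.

Can I use the starting material as my baseline? That goes wrong with freshly crushed rock, where fines and broken surfaces probably inflate the initial extraction and then leach away, so that a before-and-after difference hides whatever formed. But this is deeply weathered soil, crumbled by hand. Its extracts are dominated by existing exchange sites and secondary phases, and nothing was milled to expose fresh primary minerals. Ordinary subtraction is appropriate.

I will calculate each pool as (extract molarity − blank molarity) × extract volume × column dry mass / subsample dry mass. Then I will subtract the starting pool from the final pool for every column and report the mean change for each treatment with a confidence interval. The difference between the limewater and plain-water changes gives the effect of liming.

If exchangeable magnesium has fallen, I will read that as a real decline in the exchangeable pool, and I will take the change in oxalate-extractable aluminium at face value too. The agronomist can have the before-and-after table as requested.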